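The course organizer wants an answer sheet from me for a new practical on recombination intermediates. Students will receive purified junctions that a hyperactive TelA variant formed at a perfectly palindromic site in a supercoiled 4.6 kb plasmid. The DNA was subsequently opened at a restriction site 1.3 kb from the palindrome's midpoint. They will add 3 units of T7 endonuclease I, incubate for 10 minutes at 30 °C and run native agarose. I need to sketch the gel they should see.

Copying the lecture diagram would have me draw two arms per product, at 4.6, 2.6 and 6.6 kb. That would probably make successful students think they had failed. With this substrate, even our modest digest releases mostly individual arms, as though the enzyme had cut all four strands.

My sketch therefore needs its main bands at a = 1.3 kb and b = 4.6 − 1.3 = 3.3 kb. I will shade the 1.3 kb band more lightly, since equal numbers of shorter molecules bind less stain. The a + b, 2a and 2b positions get dotted lines as possible minor products.

The class also needs two controls. Junction incubated in buffer alone will reveal any arms left by ordinary telomere resolution. Unreacted linear plasmid with nuclease will reveal any cleavage of the palindrome itself. Both should lack arm bands.

Swapping in a site with an asymmetric centre would not guarantee the lecture pattern, since single arms can dominate there too. I will note that the behaviour is known only qualitatively, from one system, and rehearse with several digestion times because overdigestion has not been ruled out.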